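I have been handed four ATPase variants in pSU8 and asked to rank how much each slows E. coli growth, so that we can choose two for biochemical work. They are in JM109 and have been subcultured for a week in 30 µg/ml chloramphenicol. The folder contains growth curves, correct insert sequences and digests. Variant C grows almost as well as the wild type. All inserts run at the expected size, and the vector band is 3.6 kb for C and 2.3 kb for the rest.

The vector band in C is 1.3 kb too long, although its insert is unchanged. That is the size of IS10, which JM109 can harbour whatever its listed genotype says. With a burdensome insert, ordinary chloramphenicol doses can select IS10 insertions about 50 bp ahead of the cat start codon, probably because they increase resistance. If I simply rank these curves, I may call C harmless when it was troublesome enough to favour an altered plasmid. I need comparable backbones first.

1. I will amplify across the cat promoter and sequence, looking for IS10 with a 9 bp duplication at its ends. The existing insert reads cannot answer this.
2. I will find the earliest DNA for every variant and separate insert from backbone with enzymes that do not cut IS10. Two backbone bands would indicate a mixture. Each variant needs checking, since a single substitution can change susceptibility, and I will watch for deletions too.
3. Most importantly, I will restart from unaffected DNA at about 10 µg/ml, from the transformation plates through every broth. Untransformed JM109 must fail to grow, and I will raise the dose only enough to achieve that. A verified IS10-free host for the whole set is also worth considering.
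4. I will save the starting DNA and minimise passages before measuring growth.
5. The evidence on dose is sparse, so I will check it for C. I will passage separate cultures at 10 and 40 µg/ml, diluting 1:1000 daily for six days, and compare daily miniprep digests with the starting DNA and a stable control plasmid.
6. I will repeat all the growth curves with fresh transformants at the same low dose, then digest DNA from the final cultures, because mild selection is no guarantee.

Only curves from cultures that retain the designed plasmid will go into my ranking. Until then, I cannot place C.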